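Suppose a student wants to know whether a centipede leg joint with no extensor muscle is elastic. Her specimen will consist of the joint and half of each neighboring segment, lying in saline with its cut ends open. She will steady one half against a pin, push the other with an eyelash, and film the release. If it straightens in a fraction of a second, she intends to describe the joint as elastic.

A leg segment that is open to the bath cannot hold pressure. Use this to answer the following questions.

**1. When does quick straightening fail to demonstrate elasticity?**

It fails when the specimen can enclose fluid. An entire detached leg may retain hemolymph, and bending could then create the pressure that drives it straight again. In one Spirostreptus millipede, for example, detached legs spring back although their isolated joints do not.

**2. Does that difficulty affect this student's specimen?**

It does not. She has a single joint between two half segments, and both are open. Any fluid displaced by the bend is free to escape into the saline. Quick straightening must therefore come from energy stored in the tissue, and there is no enclosed fluid to control for.

**3. What should she conclude if the film shows the quick return?**

She can take it at face value. Pressure might also assist extension in an intact leg, but her claim does not deny that. She should film the release as planned and, on seeing it spring back, report the joint as elastic.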